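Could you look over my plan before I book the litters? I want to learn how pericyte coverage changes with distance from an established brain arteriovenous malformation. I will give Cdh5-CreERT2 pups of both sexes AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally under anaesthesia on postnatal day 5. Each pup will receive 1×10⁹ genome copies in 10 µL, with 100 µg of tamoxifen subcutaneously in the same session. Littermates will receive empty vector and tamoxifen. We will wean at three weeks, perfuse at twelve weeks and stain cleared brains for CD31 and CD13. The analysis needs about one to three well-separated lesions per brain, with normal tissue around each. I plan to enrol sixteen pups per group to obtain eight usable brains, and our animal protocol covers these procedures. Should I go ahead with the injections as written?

We need this protocol to give very few lesions and leave the mice alive for twelve weeks, which is more demanding than simply producing malformations.

Cre and the inverted cassette should largely confine KRAS to endothelium, and the littermates control for vector and tamoxifen. Same-session dosing is reasonable because tamoxifen and its metabolites persist while vector genomes become double-stranded. The volume is workable at this age.

The dose looks low, but familiar AAV doses aim to label many cells, whereas we want one to three founding events. If just one genome in a million produced a lesion, we would have 10⁹ × 10⁻⁶ = 1,000 lesions. That is only an illustration, but it shows how much rests on an efficiency we haven't measured. At day 5 the brain vessels are still growing, so each activated cell could expand into a clone. We might get crowded lesions and fatal bleeding well before twelve weeks, possibly before weaning. Cdh5 is also active outside the brain, so peripheral lesions are possible.

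We could instead get too few, because PHP.V1 brain entry depends on Ly6a, which varies with strain and may be less available in pups. Enrolling sixteen for eight allows 8/16 = 50% loss, but cannot fix a dose that is wrong for nearly everyone, and survivors could be unrepresentatively mild.

So we should hold the full cohort and first run a small dose pilot in our own strain, using 10⁹, 10⁸ and 10⁷ genome copies with tamoxifen unchanged. We should monitor daily from injection with humane endpoints, and count lesions in some brains at weaning and the rest at twelve weeks before choosing a dose. I think excess lesions and early losses are the likelier failure as written. I'm only moderately sure of that direction, but confident that we need the pilot.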